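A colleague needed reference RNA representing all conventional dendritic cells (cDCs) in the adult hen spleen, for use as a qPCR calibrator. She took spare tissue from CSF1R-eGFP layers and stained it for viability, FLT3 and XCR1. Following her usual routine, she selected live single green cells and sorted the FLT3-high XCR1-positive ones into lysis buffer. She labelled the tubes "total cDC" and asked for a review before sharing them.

Review: These tubes should read "eGFP-positive cDC". The transgene is weak or silent in some cDCs that have just as much CSF1R on their surface, and the green gate excluded them. In young birds, that costs about one cDC in five. Adults also have such cells, but their proportion is uncertain and needs measuring in each hen.

For a total cDC calibrator, repeat the sort, taking the FLT3-high XCR1-positive cluster directly from all live singlets. Look at eGFP only afterwards, to document the mixture that went into the RNA.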